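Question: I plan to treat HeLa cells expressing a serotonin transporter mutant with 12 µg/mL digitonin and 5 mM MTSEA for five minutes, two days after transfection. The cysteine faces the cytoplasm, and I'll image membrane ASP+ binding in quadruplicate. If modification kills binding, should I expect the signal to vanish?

Best answer: Your target sits inside an enclosure, and a treatment misses whatever stays sealed away. Bacterial DNA likewise escapes removal from sputum RNA, probably because tough bacteria survive a buffer meant for human cells.

Your enclosure is the plasma membrane. Expect only about half the binding to go, which would wrongly suggest that modified transporters still bind.

Although MTSEA is called permeant, millimolar amounts can inhibit only partly when permeabilisation is inadequate. Before interpreting the percentage, vary digitonin from zero to above 25 µg/mL, with MTSEA from 1 µM to 5 mM. Compare each curve with MTSEA-free cells given the same detergent. Choose the lowest dose at which inhibition is maximal and those controls still show membrane binding.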